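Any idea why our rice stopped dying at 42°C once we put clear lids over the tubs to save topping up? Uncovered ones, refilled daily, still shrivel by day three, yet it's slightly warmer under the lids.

Your uncovered plants are almost certainly dying of drying out, and the lids prevent that by trapping humidity and blocking draughts. Room air heated to 42°C is often below 20% relative humidity, so leaves lose water faster than the roots can replace it, however full the tub. Rice tolerates that temperature much better while hydrated, which is why the extra warmth hasn't mattered.

A smaller possibility is that the open tubs drop far enough between refills to expose roots or concentrate the nutrients. To separate the two, run a lidded tub, an open one treated as usual, and an open one kept at the mark with plain, prewarmed water. Put a shaded temperature and humidity logger at leaf height in each. If the constantly full tub still rolls within hours, it's the air. If it survives, use deeper tubs and cover the solution surface.

To study heat itself, keep the lids and recalibrate. Try three, five and seven days at 42°C, or one to three days at 45°C, and choose whatever kills about half your reference line after ten days' recovery. Loosen the lids gradually afterwards so the plants don't wilt suddenly.

Keep venting identical, cover the controls too, and don't pool covered and uncovered results. Any line differences you found in open tubs may partly reflect water loss, so they're worth retesting.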